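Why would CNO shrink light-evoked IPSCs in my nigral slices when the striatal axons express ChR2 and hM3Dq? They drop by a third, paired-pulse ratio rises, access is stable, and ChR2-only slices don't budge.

CNO is most likely reducing GABA release through hM3Dq. The higher paired-pulse ratio points to the terminals, and your controls argue against rundown or an off-target effect. Gq often excites a cell body, but at terminals it can suppress evoked release. This doesn't hold at every synapse and the mechanism is unsettled, so check it with the tests below.

My first bet is direct presynaptic inhibition. Gq activates phospholipase C and depletes PIP2, which can reduce calcium channel opening, and native muscarinic receptors also depress striatonigral transmission. Next is depolarization of the axons, which could inactivate sodium channels or drive enough spontaneous release to engage GABA-B autoreceptors. Endocannabinoids are the third candidate, since Gq promotes 2-AG production and these terminals are rich in CB1.

Look at spontaneous IPSCs in your existing traces first, as a clear rise in frequency would favor terminal excitation. Then repeat the experiment with 2 µM CGP 55845 and 2 to 5 µM AM251 together, separating them only if the depression disappears. Preincubate with AM251 for at least 30 minutes, and replace the tubing afterward because it sticks.

If the effect survives, try 1 µM TTX with 100 µM to 1 mM 4-AP. Persistent depression places it at calcium entry or release. Losing it suggests altered axonal excitability, although 4-AP can mask modest inhibition by saturating release. Preincubation with 1 µM YM-254890 will test whether Gq is required.

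Aim for six to eight cells per condition, using one per slice because CNO effects often wash out poorly. Keep flashes around 1 ms and illuminate the incoming fibers away from the cell, except in TTX, since direct bouton illumination distorts paired-pulse measurements. If the pharmacology is ambiguous, check with electrical stimulation, expecting a smaller effect because you'll also recruit uninfected axons.

If you plan to use this to activate the pathway in vivo, first test a 10 to 20 Hz train and record nigral firing cell-attached. Smaller evoked currents can coexist with more tonic inhibition, so the net effect could go either way.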